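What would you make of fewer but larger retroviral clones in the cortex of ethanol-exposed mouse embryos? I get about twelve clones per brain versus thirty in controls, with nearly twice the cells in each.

My best bet is that ethanol left fewer progenitors dividing at injection, since retrovirus needs mitosis. The larger clones could reflect:

- Selection for vigorous progenitors, or death of small clones. Controls should then contain equally large clones, so compare size distributions first.
- Compensation or delayed development, with extra symmetric divisions. Expect clones beyond the control range and less cell cycle exit, measured by Ki67 staining 24 hours after EdU.

Total labeled output is at most about 80% of control, so I wouldn't claim increased proliferation yet.

Next time, inject both groups from one aliquot and collect some embryos at 48 hours. An early clone deficit suggests reduced infection, while a later one suggests loss. Pulse EdU at injection to distinguish fewer cycling cells from poor delivery, and analyze by litter.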